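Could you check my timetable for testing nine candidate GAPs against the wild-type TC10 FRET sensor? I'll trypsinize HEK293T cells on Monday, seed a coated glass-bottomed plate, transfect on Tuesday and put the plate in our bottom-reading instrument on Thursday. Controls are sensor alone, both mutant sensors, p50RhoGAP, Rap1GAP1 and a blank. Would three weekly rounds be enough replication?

Repeats help only if the preparation leaves an effect to detect, so I looked for steps that might provoke the cells and distort their readout. That probably happens in primary vascular cells, where introduced DNA seems to rouse defences that suppress its own expression.

With TC10, the step to watch is trypsinization. Cells lifted and then read in suspension have already dropped from nearly full sensor activity to baseline, so GAPs appear to do nothing. But this requires detachment leading into the measurement. Yours meet trypsin three days earlier, before they even contain the sensor, and are read on the surface where they have been growing. That is the condition in which it reads high.

Keep your timetable. Three independent transfections are a reasonable design. Average several positions per well, calculate blank-subtracted acceptor-to-donor ratios, and compare each candidate with that week's sensor-only wells.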